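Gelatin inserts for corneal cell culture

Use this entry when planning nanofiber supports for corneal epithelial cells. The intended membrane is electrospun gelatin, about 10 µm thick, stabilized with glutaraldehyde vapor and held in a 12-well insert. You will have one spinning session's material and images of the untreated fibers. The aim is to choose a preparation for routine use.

Humid crosslinking vapor can fuse gelatin fibers, so water stability alone is insufficient.

1. Prepare gelatin bare, on foil and on thick polyvinylpyrrolidone (PVP) fibers, which may absorb damaging moisture. On PVP, gelatin retains its fiber shape through 60–120 minutes of vapor.
2. Expose each separately, in a hood, over 25% glutaraldehyde for 90 minutes at room temperature, for a matched comparison.
3. Image before treatment, afterward and after washing to reveal fusion.
4. Choose bare mats if they stay fibrous and mountable. Otherwise, try PVP first, mounting on its collapsed film and then dissolving it.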